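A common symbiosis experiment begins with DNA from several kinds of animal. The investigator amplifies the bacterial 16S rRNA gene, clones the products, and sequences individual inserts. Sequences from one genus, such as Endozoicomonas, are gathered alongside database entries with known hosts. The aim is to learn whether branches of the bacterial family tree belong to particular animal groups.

Each clone records one gene copy, and a genome may contain several that differ. Suppose two strains each carry types A and B. If the types differ more than the strains, a tree joins A with A and B with B. Sampling mostly A from one host and B from another then produces apparent specificity. Since these differences are real, bootstrapping can support them strongly.

It follows that only like copies should be compared. Derive diagnostic positions from differences that recur within complete genomes, classify new and database sequences alike, and set ambiguous ones aside. Realign one type at a time. The dominant type may exclude about a third of the data.

The remaining variation may determine branching poorly, so infer maximum-likelihood, parsimony, and Bayesian trees. For two fully resolved trees with n tips, the relative Robinson–Foulds distance is the number of splits found in only one, divided by 2(n − 3). It can reach about two-thirds. Therefore, interpret only clades shared by every method, and only for broad host groups. Agreement still cannot exclude shared bias.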